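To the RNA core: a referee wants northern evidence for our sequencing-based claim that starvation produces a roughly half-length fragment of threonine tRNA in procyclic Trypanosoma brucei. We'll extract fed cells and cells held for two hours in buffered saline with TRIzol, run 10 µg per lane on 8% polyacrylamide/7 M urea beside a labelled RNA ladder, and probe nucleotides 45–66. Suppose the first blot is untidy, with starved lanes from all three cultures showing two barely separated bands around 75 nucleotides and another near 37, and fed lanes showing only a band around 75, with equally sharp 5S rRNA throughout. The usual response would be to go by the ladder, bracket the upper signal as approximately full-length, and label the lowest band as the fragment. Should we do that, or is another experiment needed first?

The referee needs to see a starvation-dependent RNA of about half length, so I need to know whether anything that explains the doublet could also counterfeit the lowest band.

A ladder is made of unmodified RNA, whereas tRNA is modified, tightly folded and possibly aminoacylated. That can shift its apparent size by a few nucleotides, but on a 7 M urea gel it is no plausible way to make 75 look like 37. The doublet might reflect a trimmed CCA end, a difference in charging or modification, or a precursor. I cannot choose among those from this blot, but each leaves an approximately full-length molecule, and the claim depends on none of them.

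Could the small band be extraction damage? Starved cells might be more fragile, but TRIzol inactivates nucleases quickly, 5S is equally sharp throughout, and a discrete product appears in all three starved cultures and no fed ones. Intact 5S cannot strictly exclude selective cleavage during handling, but nothing here points to it.

Cross-hybridisation deserves a thought because trypanosomes split their large subunit rRNA into pieces, including one near tRNA size. However, those are constitutive and would appear in fed lanes too. An unrelated induced RNA would have to match both the probe and the size independently found by sequencing, which is a strained explanation. The probe itself fits, since cleavage in the anticodon loop would leave a 3′ piece of roughly this length containing all of nucleotides 45 to 66.

I am confident the usual reading is sufficient, with no further experiment first. Go by the ladder, bracket both upper bands as approximately full-length tRNA, and label the lowest as the 3′ fragment of about 37 nucleotides.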